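A hasty reader may conclude that a soil pseudomonad cannot mutate under ultraviolet light because a high dose yields no extra mutants. Yet a much lower dose can yield many, probably because more cells survive to be counted.

Similarly, in microbes engineered to turn an acid into an alcohol, the fastest enzyme looks the best choice. A slow variant can nevertheless give more product in a fermenter, possibly because less of a harmful intermediate accumulates. In both cases, forcing the first step can cost the final product.

**Exercise**

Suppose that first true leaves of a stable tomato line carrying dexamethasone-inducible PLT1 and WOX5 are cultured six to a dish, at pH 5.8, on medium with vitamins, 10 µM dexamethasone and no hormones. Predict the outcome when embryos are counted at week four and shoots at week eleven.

**Solution**

The plan forces initiation everywhere, although success requires completion, and conditions that start the most events may let few finish. Dexamethasone corresponds to the ultraviolet dose or enzyme speed, and shoots to living mutants or alcohol. The early count will therefore overpromise.

In this tomato system, inducer throughout the medium covers leaves with structures that arrest at the globular stage, perhaps through competition or excessive expression. Local induction gives fewer embryos, but these can become plants, at a rate not yet measured.

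Use plates without dexamethasone, and put an alginate bead loaded at 10 µM on each leaf's upper face. Score cotyledonary embryos and rooted plants per explant.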